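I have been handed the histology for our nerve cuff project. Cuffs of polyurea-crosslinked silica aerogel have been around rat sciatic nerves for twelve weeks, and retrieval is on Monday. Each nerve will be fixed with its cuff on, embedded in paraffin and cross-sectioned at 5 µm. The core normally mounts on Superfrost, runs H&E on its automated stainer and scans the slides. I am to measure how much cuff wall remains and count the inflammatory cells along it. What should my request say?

This aerogel comes through paraffin processing and cutting, but it readily lets go of Superfrost early in staining. My scans would probably show a nerve inside an empty ring. I might read that as a resorbed cuff, and if the attached cells left with it, I would undercount inflammation too. Silane and poly-L-lysine have the same weakness.

So the line that matters most in my request is "Please mount on glass coated with egg albumin." That coating can hold the material through H&E and coverslipping. Polymethylmethacrylate embedding with plastic slides would also hold it, but the plastic's refractive index would impair my images.

I will work in this order.

1. On Monday I will note each cuff's presence, dimensions and condition, so I can trace later losses.
2. I will submit an unimplanted cuff as well and ask for spare sections, since hard material may take several tries to cut evenly.
3. One nerve section and one control section will go through the stainer first. The evidence for albumin is thin, and I need to see it work on our machine.
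4. I will look at both before dewaxing and after coverslipping. Wall missing at the first look points to cutting or transfer. Wall that vanishes between looks means adhesion failed.
5. If anything gets mounted on Superfrost and shows gaps, I will have it recut onto albumin. Failing that, I will score the surrounding tissue and mark the cuff area and any disrupted interface as not assessable. An empty ring alone will never count as degradation.
6. The scoring sheet will name the coating. I will compare color, striations, dark patches and blurred areas with the control, because even unimplanted aerogel takes up stain.

I also cannot claim ingrowth from cells touching the wall, since light microscopy cannot resolve the pores. Any later immunostaining will need its own trial.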